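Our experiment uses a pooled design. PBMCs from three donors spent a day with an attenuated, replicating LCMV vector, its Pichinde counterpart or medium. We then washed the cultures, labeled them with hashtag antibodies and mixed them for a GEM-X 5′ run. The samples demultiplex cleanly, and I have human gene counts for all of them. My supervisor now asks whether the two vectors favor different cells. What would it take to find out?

It should take only a realignment. Arenavirus RNAs lack poly(A) tails, which makes a repeat with custom primers seem necessary, yet the kit's ordinary oligo-dT picks up both vectors well. A day after exposure at a multiplicity of one, around a third of monocytes typically register, while lymphocytes rarely do.

Build one human reference with each vector's NP, GP, L and Z coding sequences and the transgene annotated as extra genes. Rerun the raw reads against it, and mark cells with any vector count as positive. For each donor, vector and cell type, divide positives by all cells. Compare load separately, using depth-normalized NP among positives.

Pooling lets stray RNA pass between samples, so remove doublets and examine medium-tagged cells, lymphocytes and empty droplets. Raise your cutoff if they show appreciable background. Absolute sensitivity is unknown, and finding RNA does not prove productive infection. New primers are worth considering only if signal remains weak despite independent evidence that the cells were infected.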